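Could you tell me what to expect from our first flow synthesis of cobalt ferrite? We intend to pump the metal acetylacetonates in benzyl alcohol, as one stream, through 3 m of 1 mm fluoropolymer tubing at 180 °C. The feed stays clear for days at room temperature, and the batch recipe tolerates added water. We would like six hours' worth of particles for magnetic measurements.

The usual concern would be precursor settling out in the reservoir or pump, but a feed that stays clear for days will last six hours.

What catches my attention is further downstream, where a lone liquid has to both produce a solid and carry it out of a small tube. Liquid barely moves next to a wall, so particles that attach there tend to remain, catch others and narrow the passage.

For you, that would mean ferrite accumulating in the heated length. I suspect you would get promising early fractions, then dwindling recovery and perhaps a blockage, losing the day's material even though the chemistry was sound.

Ceria made in benzyl alcohol and oleylamine does block its tubing in this arrangement. The cure there is to add a stream of water and allow it to boil, with no back-pressure regulator. The likely explanation is that vapour propels the organic droplets while crystals grow inside them. Your solvent mixes poorly with water and your recipe accepts moisture, so this is worth trying, although the evidence extends only to ceria, and steam can carry off much of the benzyl alcohol at 180 °C, so you may need some oleylamine to keep the droplets liquid.

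Bring the feed at 2 mL/min and water at 1.5 mL/min together in an unheated T. Fix the open end in a vented bottle behind a hood shield. Successive ten-minute collections should have similar masses if the tube is staying clear. Before doing any magnetometry, compare particle size with a batch control, since ceria comes out about twice as large by this route.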